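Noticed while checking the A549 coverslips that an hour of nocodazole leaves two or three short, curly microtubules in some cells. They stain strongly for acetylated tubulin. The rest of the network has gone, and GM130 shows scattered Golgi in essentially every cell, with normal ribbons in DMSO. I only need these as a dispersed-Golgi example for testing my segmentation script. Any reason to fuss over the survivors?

No, those are the stable, acetylated microtubules that commonly outlast an hour of nocodazole. A few short ones won't hold a Golgi ribbon together, and your GM130 staining already shows the dispersal you need.

Use the coverslips as they are, including the cells with survivors. Image them and the DMSO controls with identical settings, choosing an exposure that catches the dim fragments without saturating the ribbons, and get on with testing the script.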